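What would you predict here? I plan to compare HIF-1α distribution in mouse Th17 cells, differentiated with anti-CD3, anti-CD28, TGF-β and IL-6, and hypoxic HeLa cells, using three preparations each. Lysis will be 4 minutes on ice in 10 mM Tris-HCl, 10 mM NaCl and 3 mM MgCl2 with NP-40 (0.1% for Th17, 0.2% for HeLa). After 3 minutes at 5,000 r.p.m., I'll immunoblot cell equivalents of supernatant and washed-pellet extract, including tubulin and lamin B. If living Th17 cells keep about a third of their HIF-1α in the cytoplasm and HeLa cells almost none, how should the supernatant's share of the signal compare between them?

The supernatant's share should be clearly higher in Th17 cells, roughly a third or a little more, against a small fraction in hypoxic HeLa cells, where most of the signal should be in the pellet.

A few minutes in cold, dilute NP-40 opens the plasma membrane and releases soluble cytoplasmic protein, and your spin will bring down the nuclei. Since you're loading cell equivalents, supernatant divided by supernatant plus pellet gives the share directly, and differences in cell size or total HIF-1α drop out.

I do wonder whether nuclear HIF-1α could leak out and pass as cytoplasmic. Detergent-treated nuclei can lose soluble proteins, and lamin B would stay put even if they did. But how much would have to escape? If both cell types lost, say, a tenth of their nuclear pool, you'd read about 40% for Th17 and 10% for HeLa, which leaves the contrast much the same. HeLa gets twice the detergent, so it might lose somewhat more, but to close the gap it would have to shed at least a third of its nuclear HIF-1α while the Th17 nuclei lost nothing, and more than that if they leaked too.

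That seems unlikely under these conditions. In hypoxic cells, nuclear HIF-1α pairs with ARNT and associates with chromatin, and very low salt with magnesium favours keeping nuclei and those interactions intact. Getting such transcription factors out efficiently usually takes a few hundred millimolar salt, whereas you have 10 mM NaCl for four minutes on ice. Leakage might add a faint HeLa supernatant band, but it shouldn't erase the difference.

So I'd run it as planned. With tubulin in the supernatants and lamin B in the pellets, expect a substantial Th17 supernatant band and a weak or absent HeLa one across your three preparations.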